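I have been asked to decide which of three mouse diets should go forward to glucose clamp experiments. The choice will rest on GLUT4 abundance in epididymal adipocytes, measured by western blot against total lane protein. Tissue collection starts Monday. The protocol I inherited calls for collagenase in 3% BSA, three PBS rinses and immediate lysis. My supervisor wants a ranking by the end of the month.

My ranking could end up reflecting leftover albumin. Those rinses won't reliably remove it, and whichever preparation retains most will have the most inflated denominator. I could also mistake antibody stuck to albumin for GLUT4, which runs just below it.

These cells never go into culture, so I'll remove BSA from the collagenase step itself and keep every later solution free of it. I don't expect fewer cells, although support for that is limited. Before Monday I'll divide a spare fat pad, digest it both ways, compare recovery and probe the lysates for BSA.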